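Infrared analysis of modified cellulose is meant to show how much polymer has become attached to it. However, separate crosslinked polymer particles can be trapped as the cellulose precipitates, and they add to the same signal. Any measurement that combines two sources will exaggerate one if the other is forgotten.

Consider a case from crop breeding.

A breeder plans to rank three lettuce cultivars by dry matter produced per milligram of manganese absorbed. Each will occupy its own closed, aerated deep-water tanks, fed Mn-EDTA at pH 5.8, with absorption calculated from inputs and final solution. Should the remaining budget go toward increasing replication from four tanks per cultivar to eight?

The denominator is a difference, so it includes every loss, and replication cannot average away a contribution that always adds. Absorbed manganese matches the attached polymer, and manganese lost by other routes matches the trapped particles. Efficiency would read low, and unequal losses could reorder the cultivars.

For unconfirmed reasons, between none and more than half of depleted manganese is absent from the crop. Chelation, steady pH and balanced budgets for other nutrients do not exclude a large gap.

Fund tissue analysis before extra tanks. For each tank, sum dry mass times measured concentration over young leaves, mature leaves and roots, never filling in roots by subtraction. Choose replication from the variation in those results. Depletion alone sets only a maximum for absorption, and no fixed discount repairs it.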